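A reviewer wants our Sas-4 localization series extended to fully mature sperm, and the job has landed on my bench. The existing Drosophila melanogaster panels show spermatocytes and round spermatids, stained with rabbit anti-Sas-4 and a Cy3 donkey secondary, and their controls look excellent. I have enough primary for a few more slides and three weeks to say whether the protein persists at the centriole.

I cannot carry those controls forward. In mature sperm, most donkey and goat IgG secondaries mark the centriolar region by themselves, even when earlier stages look spotless. Our Cy3 reagent could fake persistence.

I will order an alpaca anti-rabbit nanobody, with a chicken IgY secondary as my fallback. Both types seem free of this binding, on limited evidence, so my first slide will be seminal vesicle sperm with the new conjugate only, under identical incubation and exposure. Because our primary is also IgG, another slide gets matched nonimmune rabbit IgG.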